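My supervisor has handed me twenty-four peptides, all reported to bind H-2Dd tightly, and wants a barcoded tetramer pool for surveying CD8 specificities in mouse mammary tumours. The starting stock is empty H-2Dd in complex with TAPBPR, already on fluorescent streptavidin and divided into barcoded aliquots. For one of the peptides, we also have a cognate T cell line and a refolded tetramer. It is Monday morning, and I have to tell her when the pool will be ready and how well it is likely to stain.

The loading must run overnight at 4 °C, with each peptide in tenfold molar excess over H-2Dd monomer, so I will set it up today. Tight binding makes an hour sound sufficient, but chaperoned H-2Dd accepts peptide slowly. Stopping early would leave TAPBPR attached however long I washed, and would probably more than double the tetramer needed for half-maximal staining. Worse, that TAPBPR could swap peptides within the pool and make my barcodes misleading.

Tomorrow I will block for an hour at room temperature with tenfold excess biotin, then wash each specificity separately on a 100 kDa filter with about 1,000 volumes of PBS. Each gets an SDS-PAGE lane for comparison with peptide-free stock. Only those that have lost the 45–50 kDa TAPBPR band join the pool. Any others get more time, a peptide-binding check and another wash. The timing evidence covers just one peptide, so I will inspect every lane.

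I will also titrate on our line against refolded and irrelevant-peptide tetramers. Even properly loaded material may need two to three times the refolded dose for half-maximal staining, but should stain well at 1 µg/mL. I will tell her to expect the pool on Wednesday.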